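When does finding nothing mean that you arrived late?

Tiny fibrin clots injected into the artery feeding a rat's brain lodge in its vessels. They can be gone a day later, by an undetermined route, so they must be sought within hours.

Sooty mangabey blood cells answer inactivated virus with a short burst of interferon. If secretion is blocked too late, little remains inside to stain, and the response seems absent. In each case, the event ends before anyone looks.

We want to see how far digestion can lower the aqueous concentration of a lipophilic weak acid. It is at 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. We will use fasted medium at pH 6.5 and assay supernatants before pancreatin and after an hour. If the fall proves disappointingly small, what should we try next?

An hour passes unobserved after the trigger, long enough for a large change to shrink.

- Adding enzyme corresponds to injecting clots or adding virus.
- A drop in aqueous drug corresponds to the blockage or the burst.
- Drug returning corresponds to clearance or shutdown, though the mechanisms differ.

A small final difference could therefore make a vulnerable formulation look robust. This type can start near its maximum during dispersion, reach its minimum within minutes as drug enters dense oil and precipitate, and then partly recover. Early digestion products probably overload the medium for a while.

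Change the timing before adding more enzyme or digesting for longer. Sample just before pancreatin and about 5 minutes afterwards, stop lipase immediately, and centrifuge both at 9,800 g and 37 °C for 15 minutes.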